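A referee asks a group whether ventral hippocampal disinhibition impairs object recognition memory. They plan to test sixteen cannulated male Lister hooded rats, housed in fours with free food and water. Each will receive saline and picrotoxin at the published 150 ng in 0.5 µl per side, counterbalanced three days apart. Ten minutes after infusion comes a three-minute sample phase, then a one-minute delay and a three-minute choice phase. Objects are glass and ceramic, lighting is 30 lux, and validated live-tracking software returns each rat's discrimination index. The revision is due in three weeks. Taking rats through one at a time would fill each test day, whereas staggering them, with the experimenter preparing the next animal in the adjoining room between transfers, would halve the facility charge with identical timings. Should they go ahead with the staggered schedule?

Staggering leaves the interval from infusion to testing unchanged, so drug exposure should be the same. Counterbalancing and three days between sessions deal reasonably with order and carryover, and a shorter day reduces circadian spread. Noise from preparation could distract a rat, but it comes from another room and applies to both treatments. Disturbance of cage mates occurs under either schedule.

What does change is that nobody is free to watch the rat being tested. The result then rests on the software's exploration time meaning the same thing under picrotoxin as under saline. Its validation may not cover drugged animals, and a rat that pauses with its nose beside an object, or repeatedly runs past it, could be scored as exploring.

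Even perfect tracking would leave a further problem, since a low index means forgetting only if the rat was fit to learn. Picrotoxin is a convulsant, and an episode during the ten minute wait or the sample phase could spoil learning without leaving any explanation in the score.

Nothing in the plan reveals whether the published dose does this. Limited experimental evidence on ventral infusions indicates that 150 ng per side can produce wet dog shakes in most rats, occasional full seizures and reduced sampling, even in unstressed animals. Dropping to 100 ng does not reliably remove these effects. Results are mixed between laboratories, and the contribution to any deficit is uncertain, so the group must establish what happens in its own rats.

They should therefore pay for full days and watch each rat continuously from infusion through the choice phase, recording shakes, facial twitching, wild running and convulsions. They should decide beforehand to exclude rats that convulse or explore for under five seconds in either phase, while reporting signs for all sixteen. Someone blind to treatment should also score exploration from video, which checks the tracker and shows whether sampling fell. The referee can be given a convincing memory deficit only if it persists without seizure signs or reduced sampling.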